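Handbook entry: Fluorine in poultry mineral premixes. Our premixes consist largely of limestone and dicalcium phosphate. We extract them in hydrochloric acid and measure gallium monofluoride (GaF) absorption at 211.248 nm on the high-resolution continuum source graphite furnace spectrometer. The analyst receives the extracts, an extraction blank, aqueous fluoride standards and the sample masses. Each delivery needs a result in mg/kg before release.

GaF forms efficiently at 1200–1300 °C, and further heat strengthens interferences that aqueous standards cannot reveal. Calcium that is harmless at 1300 °C can cost about a fifth of the signal at 1600 °C, probably by forming CaF. Phosphate's positive bias also grows. Step 3 therefore matters most.

1. Pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium on a zirconium-coated platform at 1100 °C. Cool, then inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate. Efficient formation needs excess gallium and modifiers.
2. Pyrolyze near 500 °C, because substantial fluorine escapes above 700 °C.
3. Scan vaporization from 1000 to 1600 °C with standards and extracts. Work just above the signal maximum, typically at 1300 °C. Confirm recovery with and without calcium and phosphate at your levels, because the bias estimates rest on limited evidence.
4. Inspect the spectra. A gallium line near 211.20 nm confirms the excess, while dense structure suggests phosphate. Least-squares correction needs a phosphate reference free of fluorine.
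5. Dilute toward 0.1 mg/L fluoride, which also eases acid suppression, roughly 10% at 0.5 M hydrochloric acid. The gallium blank, which can be near 0.03 mg/L, limits dilution. Repeat blanks to catch carryover.
6. Unless the matrix is diluted many thousandfold, add 0.1 mg/L fluoride to a second portion at equal dilution, staying below about 0.4 mg/L. From integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). This corrects sensitivity only, so dilute further if phosphate structure persists.
7. Multiply by the dilution factor and extract volume in liters, then divide by sample mass in kilograms.
8. Cross-check with a fluoride electrode after identical extraction. Expect agreement only if the extracted fluorine is fluoride.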